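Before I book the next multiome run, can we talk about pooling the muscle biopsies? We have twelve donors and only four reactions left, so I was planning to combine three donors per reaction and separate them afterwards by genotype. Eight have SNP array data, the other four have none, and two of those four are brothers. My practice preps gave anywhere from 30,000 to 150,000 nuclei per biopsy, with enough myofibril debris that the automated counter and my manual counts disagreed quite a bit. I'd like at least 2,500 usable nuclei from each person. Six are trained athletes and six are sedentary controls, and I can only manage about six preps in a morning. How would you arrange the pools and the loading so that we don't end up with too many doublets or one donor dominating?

Three donors per reaction is sensible. I'd put two genotyped donors and one ungenotyped donor in each, which separates the brothers and lets you identify the third person by elimination.

1. Make two pools with two athletes and one control, and two with the reverse. Run one of each per morning, so training status isn't confounded with day. Balance sex and age where possible.

2. Clean up each prep before pooling, because myofibrils distort counts and clog chips. Filter at 70 and then 30 or 40 microns, and use an iodixanol cushion, keeping everything cold with RNase inhibitor. Test recovery on practice tissue first. Sorting on 7-AAD before permeabilisation is the fallback if debris persists.

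3. Count with a fluorescent nuclear stain, in duplicate, on a haemocytometer. Brightfield counts easily mistake debris for nuclei.

4. Pool equal numbers, ideally 15,000 to 20,000 per donor, then concentrate and recount. Aim for about 4,000 to 5,000 nuclei per microlitre, since transposition takes only 5 microlitres. If one prep falls short, use all of it and reduce the others towards it, while keeping enough to load.

5. Target 12,000 recovered nuclei per reaction, which means loading roughly 19,000. That is slightly above the supported 10,000 and gives around 10% doublets. After removing those and losing perhaps another 20% at QC, you'd have about 2,900 per donor. Targeting 10,000 gives around 8% doublets but only about 2,450 each. Even at 12,000, a donor underrepresented by 15% would just miss your goal, so counting matters most.

6. Demultiplex with cellsnp-lite and Vireo, or souporcell, and match the clusters to your arrays. About two thirds of doublets will contain different donors and be detectable by genotype. Use scDblFinder or AMULET for the remainder.

Keep a little tissue or blood from the four ungenotyped donors, so an inexpensive array can settle any doubtful identity.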